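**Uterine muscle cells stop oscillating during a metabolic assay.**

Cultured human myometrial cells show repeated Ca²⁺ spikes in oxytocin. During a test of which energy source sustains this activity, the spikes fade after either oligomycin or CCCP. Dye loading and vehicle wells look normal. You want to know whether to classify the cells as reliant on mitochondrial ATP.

Rule out oxidants first. Oligomycin can curb spiking through reactive oxygen species (ROS), imitating CCCP, which may act through depolarization. Retest both drugs and vehicle with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, and compare the fractional loss of spikes, 1 − after/before. Read total ROS as well as superoxide. Relief confined to oligomycin implicates ROS and suggests different mechanisms. Where spiking stays low, confirm that ROS were controlled and measure ATP. Published results vary, so establish the response in your own cultures.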